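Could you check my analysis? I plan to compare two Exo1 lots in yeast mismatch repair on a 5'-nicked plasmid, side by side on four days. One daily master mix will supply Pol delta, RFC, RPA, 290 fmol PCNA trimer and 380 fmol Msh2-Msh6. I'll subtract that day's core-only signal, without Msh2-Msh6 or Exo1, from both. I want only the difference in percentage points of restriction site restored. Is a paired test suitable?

Day-to-day drift is the obvious concern, but your pairing covers it.

Your blank does omit a protein that shares a limited partner with another, and sharing can depress a signal. Dense fungus, similarly, responds poorly to a bacterial pigment inducer, possibly because each cell gets less. Here, a slight excess of Msh2-Msh6 over PCNA nearly silences Pol delta's strand displacement and its slow, flap-bearing product. That requires PCNA interaction, but not mispair binding, and yield recovers with nuclease. Your blank is therefore probably too large.

To mislead you, however, that error must survive into the quantity you test. You subtract the same number from both lots, so it cancels exactly in their difference. Go ahead with the paired test, and report the mean of the four differences with its confidence interval.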